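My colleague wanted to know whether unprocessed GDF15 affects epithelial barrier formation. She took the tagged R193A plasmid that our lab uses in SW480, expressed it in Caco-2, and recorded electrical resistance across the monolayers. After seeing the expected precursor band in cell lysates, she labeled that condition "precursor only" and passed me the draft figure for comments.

The label is unsupported, because resistance to cleavage in SW480 does not carry over to Caco-2, where R193A still yields mature-sized protein. Her lysates cannot reveal this, since even wild-type GDF15 is almost entirely precursor inside these cells.

She should collect conditioned medium from both lines carrying empty vector, wild type or mutant, and probe reducing blots for a C-terminal tag. Precursor runs near 35–40 kDa and mature protein near 12–15 kDa, plus the tag. She should then compare mature/(mature + precursor) within each line, allowing that matrix retention of precursor can raise it.

She should also scan the complete precursor for arginines separated by two residues. One such motif, at 209–212, would give a product under 2 kDa smaller than normal, although its role remains untested. Separate convertase and metalloproteinase inhibitor treatments would probe the enzyme class, and a double mutant that is still secreted would test the site.

Unless mature protein proves negligible, she needs another line or construct to assign any barrier effect to the precursor.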